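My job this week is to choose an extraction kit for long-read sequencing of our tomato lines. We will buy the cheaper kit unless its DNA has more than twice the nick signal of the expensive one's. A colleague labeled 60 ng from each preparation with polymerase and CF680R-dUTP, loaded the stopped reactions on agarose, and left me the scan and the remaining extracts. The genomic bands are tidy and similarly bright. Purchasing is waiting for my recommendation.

I must pass fresh labeling reactions through P30 gel-filtration spin columns and rerun the gel before choosing. CF680R-dUTP brings along fluorescent impurities that sit where genomic DNA does, making different preparations look alike. If true signals were 1 and 3, a background of 2 would give 3 and 5, and the cheaper kit would wrongly pass.

I will purify dye-containing no-DNA and no-polymerase blanks alongside and confirm that they barely show. Then I can apply our twofold cutoff to the blank-subtracted signal per microgram of recovered DNA.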